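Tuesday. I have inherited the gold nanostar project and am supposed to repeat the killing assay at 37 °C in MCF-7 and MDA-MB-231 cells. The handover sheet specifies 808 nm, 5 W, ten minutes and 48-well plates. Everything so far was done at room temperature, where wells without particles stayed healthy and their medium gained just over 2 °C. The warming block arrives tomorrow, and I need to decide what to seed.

Can I keep 5 W? On paper the medium reaches about 39 °C, which gives almost no thermal dose. But that reading describes the liquid around the probe, and the cells under the beam could be hotter. Damage begins around 41–45 °C, and I am about to give away 15 degrees of margin.

This change can lower tolerated power by something like three to five times, which would put my ceiling near 1–1.7 W. I will assume that 5 W is harmful. Neither the explanation nor the generality of that factor is settled, so it only tells me where to look.

First, I will seed both lines without nanostars and bring them to 37 °C on the new block. Plate, volume, beam size and the ten-minute exposure must match the real assay.

Second, I will run 0, 0.5, 0.75, 1, 1.5, 2 and 2.5 W. This is the choice I most need to get right. If I merely stepped down to 4, 3 and 2 W, I could lose cells at every setting. If even 0.5 W hurts, I will go lower.

Third, I will read metabolic activity at 24 hours, subtract blanks throughout, and divide by the zero-power wells, which must spend just as long on the block. I also want counts alongside a death stain, since a depleted well can contain only live-looking cells.

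Fourth, I will take a setting beneath the earliest dip in whichever line is more fragile. It must give at least 90% viability in three independent runs, because a nonsignificant loss could still be large.

Fifth, I will find a harmless nanostar concentration in the dark, load, wash, and compare no treatment, light alone, particles alone and both. Only both together should kill.

Finally, the handover sheet needs the starting temperature and W/cm² beside the new wattage.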